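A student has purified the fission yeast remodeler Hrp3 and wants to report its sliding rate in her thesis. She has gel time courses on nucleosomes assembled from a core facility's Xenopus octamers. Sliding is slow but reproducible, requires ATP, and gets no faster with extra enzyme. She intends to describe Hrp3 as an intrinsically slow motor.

Question 1. What do her controls leave untested?

They leave histone species untested. A remodeler can look properly regulated on foreign histones while running far below its usual speed. Budding yeast INO80 still senses flanking DNA on frog nucleosomes, yet moves them dozens of times more slowly than its own. That knowledge comes from one enzyme on artificial positioning DNA, so she must measure the effect for Hrp3.

Question 2. Which experiment would settle it?

She should prepare a small batch with all four fission yeast histones and assay it beside the frog batch on the same DNA. Enzyme must be saturating and in excess, for example 40 nM against 10 nM nucleosomes. She obtains each rate constant k from y = p + (y0 − p)exp(−kt), where y is the fraction remodeled, y0 its initial value and p its plateau. If either reaction outruns her sampling, she should cool both.

Question 3. What follows if the rates differ?

She should report the matched rate. Before adopting a hybrid octamer, she should swap H2A–H2B, H3 and H4 separately, check whether the fold effects multiply to the total, and accept only substitutions that barely change the rate.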